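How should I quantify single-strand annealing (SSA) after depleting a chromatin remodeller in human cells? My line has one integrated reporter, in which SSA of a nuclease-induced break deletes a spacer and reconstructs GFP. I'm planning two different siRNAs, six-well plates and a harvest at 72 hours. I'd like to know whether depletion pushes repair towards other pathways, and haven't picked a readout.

Start by asking what else must succeed before you see a signal, because each added requirement is a way of losing true positives. Plant virus surveys based on small RNAs can miss infected plants, possibly because the signal depends on the host chopping up the virus vigorously.

If you use fluorescence alone, a repaired cell must also transcribe GFP and accumulate enough by harvest. Disturbing chromatin could interfere, making SSA look rarer and suggesting a switch of pathway. A fission yeast remodeller mutant can carry an SSA product without showing the expected growth phenotype. Why is unresolved, and whether your cells do anything similar needs testing.

I'd use flow cytometry, but give dark cells no pathway until you've seen their DNA. Sort them from both depleted and control cultures, and assay the SSA junction, with uninduced and green cells as controls. Hidden SSA should appear as product in the dark fraction. Many dark cells may simply be uncut, so claim end joining only from sequenced junctions. Also measure cutting and product by qPCR at several times, extending past 72 hours, to distinguish late SSA from less SSA.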